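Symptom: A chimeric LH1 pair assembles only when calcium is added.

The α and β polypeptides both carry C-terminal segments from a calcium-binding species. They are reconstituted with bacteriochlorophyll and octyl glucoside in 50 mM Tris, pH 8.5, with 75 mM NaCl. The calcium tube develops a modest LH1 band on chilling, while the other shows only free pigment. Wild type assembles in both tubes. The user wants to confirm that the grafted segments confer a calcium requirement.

Weak calcium-free assembly can drop below detection at an ionic strength of only about 0.06 M. Your buffer is near 0.09 M, using I = ½Σcz² with molar concentrations c and charges z. Wild type tolerates salt, so its success does not clear the buffer. Classic 50 mM phosphate is worse, since it reaches about 0.12 M and precipitates calcium.

1. Leave out the NaCl. Dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, without adjusting the pH, for about 0.015 M.
2. Add pigment to the pair, then dilute octyl glucoside from 0.9% through 0.75% to about 0.64%, following B820 formation.
3. Prepare portions with no addition, 5 mM CaCl₂, and 15 mM NaCl, which matches the calcium's ionic strength.
4. Chill to 4 °C and compare complex relative to free pigment.

If calcium-free complex appears, report enhancement, with its fold change and ionic strength. Otherwise, report that none was detected under these conditions. Evidence for the salt limit is thin, so add NaCl back in steps to find your own.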